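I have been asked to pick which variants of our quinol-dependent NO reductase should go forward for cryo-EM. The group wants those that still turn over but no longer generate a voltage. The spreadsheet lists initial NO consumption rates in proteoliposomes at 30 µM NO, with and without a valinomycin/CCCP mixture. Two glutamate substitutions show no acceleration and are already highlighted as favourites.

I cannot shortlist these yet. Valinomycin can inhibit the reductase itself, cancelling the acceleration that uncoupling should give. That may vary between proteins, so I will assay wild type and every variant in detergent, where gradients cannot form, with each ionophore, both, and solvent. Then I will rerun fresh liposomes using only a protonophore that leaves detergent activity unchanged. I will divide uncoupled by coupled slopes from separate traces at one NO concentration, around 5–10 µM, since high NO can selectively depress the uncoupled rate and create false favourites too.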